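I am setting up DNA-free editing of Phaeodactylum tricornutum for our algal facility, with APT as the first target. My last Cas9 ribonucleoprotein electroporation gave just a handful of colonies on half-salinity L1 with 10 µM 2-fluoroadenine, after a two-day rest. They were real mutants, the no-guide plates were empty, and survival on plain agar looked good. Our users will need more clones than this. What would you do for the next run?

Supplement your selection agar with adenine at 5 mg/L, keeping the 2-fluoroadenine at 10 µM. Try this before spending more Cas9 or changing the pulse, because plates containing only the drug recover substantially fewer of the knockouts you have already made.

You would not predict this from the pathway, as the mutants have lost their adenine salvage enzyme. A tolerance test would put you off too, since that dose is toxic to the parent strain. Yet it helps edited cells through selection, for reasons still unknown, and the drug continues to suppress unedited ones.

Keep your two-day rest, then spread the entire sample over a range of densities. For this run, give half to your old recipe and half to the new one, with no-guide cells on each. There is little comparative evidence, so you will want your own estimate of the improvement. After at least a fortnight, restreak, sequence both alleles, and compare confirmed mutants per cell plated. Leave adenine out of your viability plates and stock cultures.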